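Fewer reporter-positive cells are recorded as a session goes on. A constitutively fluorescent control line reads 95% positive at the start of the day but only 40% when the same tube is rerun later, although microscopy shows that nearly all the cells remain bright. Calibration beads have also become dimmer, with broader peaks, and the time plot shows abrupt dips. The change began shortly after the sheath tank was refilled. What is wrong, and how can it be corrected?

The likeliest cause is air introduced during the refill, now trapped in the sheath filter or flow cell. Bubbles disturb the stream, so cells miss the laser's centre or arrive at the wrong time, and dimmer signals fall below your gate. The beads and microscopy show that the fault is in the instrument.

Stop acquiring and check that the tank is properly filled, its lid sealed and its connectors seated. With the system pressurised, bleed the sheath filter and line until no bubbles emerge. Remove the sample, prime the flow cell two or three times, then run clean water or sheath for five to ten minutes.

If the dips return, suspect a pressure leak from a pinched lid O-ring, loose fitting or cracked tubing. Listen for hissing, watch the pressure, and reseat or replace the part. If pressure is steady and the filter is free of air, a partial clog is next, so run the manufacturer's cleaning cycle. Call the engineer if that fails.

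Before resuming, confirm that bead intensities and CVs are back to baseline, the time plot is flat and the control reads about 95% at the original settings. On a sorter, also reset the drop delay. Don't raise voltages or move gates to compensate, and rerun samples acquired since the refill. Bleeding the filter after every refill usually prevents a repeat.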